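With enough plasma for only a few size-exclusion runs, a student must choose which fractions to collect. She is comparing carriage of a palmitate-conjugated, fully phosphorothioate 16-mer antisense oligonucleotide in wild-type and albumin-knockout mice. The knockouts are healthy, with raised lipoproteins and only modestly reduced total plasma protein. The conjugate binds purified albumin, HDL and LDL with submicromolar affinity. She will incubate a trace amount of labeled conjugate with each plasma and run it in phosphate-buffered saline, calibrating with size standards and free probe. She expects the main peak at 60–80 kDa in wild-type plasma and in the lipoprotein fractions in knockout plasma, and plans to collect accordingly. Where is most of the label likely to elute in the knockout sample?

A trace of conjugate saturates nothing, so it divides among binding partners in proportion to concentration divided by dissociation constant. In wild-type plasma, roughly 400 µM albumin with submicromolar affinity should dominate, giving the expected 60–80 kDa peak.

In the knockout, raised HDL might supply 20–40 µM particles and LDL about 1 µM or less. Taking a dissociation constant of 0.5 µM gives a lipoprotein binding weight of about 40–80. Little probe should remain free, even after tenfold dilution on the column, and lipoproteins would win if they were the only competitors.

However, albumin normally makes up about half of plasma protein, and the total has fallen only modestly. Other proteins must have increased, leaving perhaps 40 g/L. Many abundant ones, including transferrin, hemopexin and alpha-1-antitrypsin, lie around 50–80 kDa and together plausibly reach 200–400 µM. The phosphorothioate backbone binds proteins promiscuously, and palmitate adds a hydrophobic contact. An effective dissociation constant of 2–3 µM would give this pool a weight of about 70–200, matching or exceeding the lipoproteins despite weaker binding.

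These affinities are unmeasured. At tens of micromolar, HDL would dominate, and weak complexes may also lose label to HDL during separation. Still, tight binding to three purified partners does not exclude the much larger untested pool, and this doubly adhesive molecule is likely to bind it appreciably. A peak at albumin's position therefore need not mean albumin carriage.

On balance, the main knockout peak is expected to remain near 60–80 kDa, carried by other proteins, with an increased share in HDL. Because that balance is uncertain and plasma is scarce, fractions should be collected continuously from the void volume through the free-probe position for both genotypes.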